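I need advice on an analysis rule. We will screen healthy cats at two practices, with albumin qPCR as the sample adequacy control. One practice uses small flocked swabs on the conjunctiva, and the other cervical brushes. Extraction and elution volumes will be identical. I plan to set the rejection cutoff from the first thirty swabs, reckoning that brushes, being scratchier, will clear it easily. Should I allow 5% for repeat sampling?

That allowance depends on carrying a threshold from one device to another on the strength of its texture. Texture tells you something about lifting material from a surface, but little about coverage, or whether the material stays on during collection and comes off during processing. The supposedly stronger device may sit on the wrong side of your threshold.

Expect that here. With healthy cats, cervical brushes average about 2.5 cycles later for host DNA than flocked swabs, a five- to sixfold deficit. The swab probably conforms to the sac better and transfers its few cells more completely. A cutoff that rejects one swab in twenty could reject many more brushes, exhausting your allowance and making one practice look careless.

Supply both practices with the same flocked swab before collecting anything. Draw the initial samples from both sites, run albumin in duplicate with a standard curve, and choose the cutoff according to the input your test needs. Budget repeats from the fraction that fail it. If brushes have to remain, estimate their failure rate separately, and don't relax the cutoff merely to let them pass.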